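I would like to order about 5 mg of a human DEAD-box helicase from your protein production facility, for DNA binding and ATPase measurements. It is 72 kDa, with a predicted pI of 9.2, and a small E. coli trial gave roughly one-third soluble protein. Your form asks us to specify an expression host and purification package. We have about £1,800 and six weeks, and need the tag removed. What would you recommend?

I would choose E. coli, with a package covering affinity capture, tag cleavage, heparin chromatography and gel filtration. One-third soluble is workable, so request 4 to 6 litres induced at 18 °C, keeping your trial construct if its tag is cleavable.

Specify a 1 M salt wash and a final A260/A280 near 0.6, because this basic protein will carry RNA that distorts both assays. If the ratio stays high, request anion exchange, since RNase can leave RNA bound or precipitate the protein. Ask for frozen aliquots in 300 mM NaCl, 10% glycerol and phosphate-free buffer with TCEP.

Your budget and deadline look realistic, subject to a quote. Insect cells are the fallback if the cleaved protein aggregates, but would probably exceed both, so request an early cleavage test. Spend anything left on an ATPase-dead mutant to reveal contaminating bacterial ATPases.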